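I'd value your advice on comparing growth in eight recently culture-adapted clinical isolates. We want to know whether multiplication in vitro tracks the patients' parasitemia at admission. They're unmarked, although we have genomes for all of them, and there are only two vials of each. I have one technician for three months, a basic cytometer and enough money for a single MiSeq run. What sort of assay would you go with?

I'd grow each isolate separately and measure multiplication per cycle by SYBR Green cytometry. That gives you an absolute rate, needs no markers and fits comfortably into three months.

Thaw one vial each, keep the second in reserve, and freeze backups as soon as possible. Assay after a similar, short time in culture, because rates change with adaptation. Start synchronized rings at about 0.1% parasitemia and 2% hematocrit, and measure daily for four to six days, feeding daily and diluting by a recorded factor to stay below 2%. Fit log parasitemia, corrected for dilution, against time and report multiplication per 48 hours. Use triplicate wells in three runs with different group O donors, one serum or Albumax lot, and 3D7 and uninfected controls. If cytometer background is too high, use qPCR.

Strains can swap rank between human serum and Albumax, so choose your main medium beforehand and include the other in at least one run, after two cycles of adaptation. If the rankings differ, report both, since neither necessarily reflects growth in patients.

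Spend the MiSeq run on a pooled competition at the end, using amplicons that your genomes show will distinguish the isolates. It checks the ranking under identical conditions, but mixed infections complicate it, so check clonality first.

Your main limit is having eight patients. You'd need a rank correlation of about 0.74 to reach significance, so a null result will say little. Admission parasitemia also reflects illness duration, immunity, prior treatment and sequestration, so add plasma PfHRP2 as a biomass measure if samples were stored.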